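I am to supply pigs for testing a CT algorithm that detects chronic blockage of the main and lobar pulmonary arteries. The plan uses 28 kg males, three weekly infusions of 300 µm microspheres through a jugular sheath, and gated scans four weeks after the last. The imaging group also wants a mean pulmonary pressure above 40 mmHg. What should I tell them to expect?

We are choosing where the blockage should be, but leaving the bloodstream to deliver it. Anything compact that enters a branching, narrowing system travels until it meets a channel too small for it. A larger dose mostly fills more channels of that size.

These beads are a fraction of a millimetre across, and lobar arteries are many times wider. I should therefore expect peripheral obstruction, open large arteries and, most likely, pressure below 40 mmHg. The algorithm could be blamed for missing lesions that were never there.

Long silk does stay in the large arteries, probably because it tangles, and it forms lasting plugs without clot, beads or drugs. I will propose sterile size 0 silk in 15 cm strands, each flushed in forcefully from a 10 mL syringe of saline, about 15–30 per session. We would treat left, right and left a week apart, sparing the right cranial lobe. Those sessions end when mean pulmonary pressure exceeds 40, 45 and 50 mmHg respectively, or sooner if output falls, mean systemic pressure drops below 60 mmHg or occlusion is complete. Some pigs may still die. In survivors, I can tell the group to expect proximal plugs and about 50 mmHg at scanning.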